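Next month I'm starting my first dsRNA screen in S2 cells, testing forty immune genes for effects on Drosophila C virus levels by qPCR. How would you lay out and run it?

I'd use 96-well plates with two non-overlapping dsRNAs per gene (300 to 500 bp), split across two plates with buffer in the edge wells. Run three independent repeats, reshuffling positions. Give each plate six GFP dsRNA wells, Dicer-2 and Ago2 positive controls, uninfected wells and DIAP1 dsRNA, whose killing confirms uptake.

Bathe about 40,000 cells with 1 µg dsRNA in serum-free medium for 45 minutes, then add complete medium. Infect three days later and harvest at 24 to 48 hours, piloting MOIs of 0.01 to 1 to stay below plateau.

Normalise DCV to RpL32, then to each plate's GFP wells, and confirm knockdown and viability for hits. Test your S2 stock for DCV and other persistent viruses now, while there's time to replace it.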